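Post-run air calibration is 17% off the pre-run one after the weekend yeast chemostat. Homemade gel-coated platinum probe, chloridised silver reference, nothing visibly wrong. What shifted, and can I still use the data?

If it reads low, my first bet is a film of protein or yeast on the gel, or fouled platinum, neither of which need be visible. If high, suspect gel swelling or platinum activation from prolonged polarisation. Reference drift from lost silver chloride can go either way.

First confirm that both calibrations used the same temperature, stirring and cell-free medium, since live yeast pulls an air point down. Before cleaning, record a nitrogen zero to separate offset from sensitivity change. Then measure your reference against a freshly chloridised wire in the same solution, and rechloridise if they differ by more than about 20 mV. Finally, rinse gently and recheck, then check again after a few hours unpolarised. Recovery with rinsing suggests fouling, while recovery with rest suggests drift caused by measuring. If nothing helps, recoat.

The data are probably fine for trends and rapid changes. For absolute values, calculate the trace with each calibration and treat the spread as your working uncertainty. Interpolate only if the steady-state trace drifts smoothly, and report the correction. Repeat the run if your conclusion depends on slow changes of around 17% or less.

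Next time, presoak overnight, run the probe until stable before calibrating, and check it daily against an optical probe.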